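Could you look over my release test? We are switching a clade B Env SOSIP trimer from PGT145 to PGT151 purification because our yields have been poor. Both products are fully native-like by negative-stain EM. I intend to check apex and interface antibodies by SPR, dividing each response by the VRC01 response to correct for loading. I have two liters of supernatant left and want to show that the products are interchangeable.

Drop the VRC01 correction, because that denominator may change with the column. Your poor yield suggests that PGT145 keeps a subset of glycoforms, and such subsets can differ at distant epitopes while looking perfectly native.

Divide your supernatant among PGT145, PGT151 and the less selective 2G12, then run identical size exclusion. Capture equal amounts on the chip and probe the apex, V3-glycan, CD4 site, interface, fusion peptide and gp41.

Titrate Fabs and calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Assess dissociation separately, as similar off-rates can accompany different binding levels.

Provisionally expect more VRC01 and PGT121 binding after the switch. If VRC01 rises, your correction would make an unchanged epitope appear to fall. Evidence for that direction is limited to one genotype, so let your own panel settle it.

Follow up differences with site-specific glycan mass spectrometry. Call the products interchangeable only if they agree across the panel, and otherwise keep the column that preserves the epitopes you need.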